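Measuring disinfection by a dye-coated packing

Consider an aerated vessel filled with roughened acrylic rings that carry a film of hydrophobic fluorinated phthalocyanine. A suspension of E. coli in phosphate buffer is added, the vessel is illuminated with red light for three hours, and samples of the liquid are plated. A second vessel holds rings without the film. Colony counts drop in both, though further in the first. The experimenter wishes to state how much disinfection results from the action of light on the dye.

A cell disappears from a liquid count whether it dies or merely sticks to the packing. Bare roughened acrylic can remove a sizeable fraction by adhesion, but a fluorinated film can nearly eliminate this loss, despite being hydrophobic. Subtracting the bare vessel then corrects for something that is not happening in the coated one. A background loss of one half, wrongly deducted, costs about 0.3 log of real killing. Each surface therefore needs to be compared with itself.

1. Prepare coated and bare rings, each lit and dark, at least in triplicate. Match roughness, packing, aeration, temperature and sampling times.
2. Calculate L = log10(initial count / final count) for each vessel, and average within conditions.
3. Examine the bare pair. Similar losses implicate the rings themselves, while extra loss under illumination indicates light or heat damage.
4. Calculate the photosensitized effect as [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)]. This assumes that the losses act independently.
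5. If the coated dark loss is negligible and the bare pair agree, attribute essentially all of the coated, lit reduction to photosensitization. Report the bare loss separately, however large it is.
6. If the coated dark loss is substantial, or light-induced attachment must be excluded, recover and plate the attached cells and compare total survivors.

Next, consider whether the rate is plausible. Singlet oxygen travels less than about 200 nm in water, so cells must approach the film, although they need not stay attached. Their diffusion length, √(2Dt), is about 0.1 mm in three hours for D = 5 × 10⁻¹³ m²/s. Millimetre-wide gaps may therefore disinfect slowly. To test for leached dye, soak coated rings in buffer and illuminate that buffer with uric acid as a singlet oxygen probe.

The evidence for reduced adhesion rests on liquid counts from one strain and one coating in buffer. Always measure the coated dark loss for the system in hand.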